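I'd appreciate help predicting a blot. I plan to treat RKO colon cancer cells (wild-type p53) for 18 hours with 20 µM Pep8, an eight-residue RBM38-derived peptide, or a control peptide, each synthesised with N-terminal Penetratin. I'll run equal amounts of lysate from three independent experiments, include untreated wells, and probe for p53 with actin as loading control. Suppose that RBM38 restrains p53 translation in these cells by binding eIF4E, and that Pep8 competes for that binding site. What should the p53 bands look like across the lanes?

Expect a stronger p53 band, at about 53 kDa, in the Penetratin-Pep8 lanes. The untreated and control-peptide lanes should show similar, fainter basal bands, and actin at about 42 kDa should be even throughout. That pattern should recur in all three experiments, although the size of the increase will vary.

Under your model, RBM38 bound to p53 mRNA contacts eIF4E and hinders translation initiation. Pep8 competes for that contact, relieving the repression so that more p53 is made from the existing message. Wild-type p53 turns over within tens of minutes in unstressed cells, so its level follows changes in synthesis quickly, and 18 hours is ample time for a difference to appear. MDM2 will still be degrading it, so I would expect a moderate rise, probably smaller than you would see after strong DNA damage. The mechanism alone doesn't give a reliable fold change.

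One might wonder whether Penetratin contributes to the induction. Both peptides carry it at the same concentration, so a general effect of the tag would appear as a rise in the control lane over untreated cells. A special cooperation between the tag and Pep8 would escape that comparison, but nothing here suggests one beyond the intended job of getting the peptide into cells. Competition for eIF4E already predicts the increase, and any extra cooperation would push the band in the same direction, so it doesn't alter the prediction.

Quantify unsaturated exposures, divide p53 by actin in each lane, and express the values relative to the control peptide within each experiment. You should see untreated and control near one, with Pep8 consistently above both.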